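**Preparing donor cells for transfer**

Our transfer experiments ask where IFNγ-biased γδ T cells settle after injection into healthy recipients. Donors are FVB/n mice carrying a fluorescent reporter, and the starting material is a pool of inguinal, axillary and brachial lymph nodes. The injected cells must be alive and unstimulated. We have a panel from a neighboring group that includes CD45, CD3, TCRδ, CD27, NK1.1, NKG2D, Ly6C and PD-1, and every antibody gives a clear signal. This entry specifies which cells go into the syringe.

1. **Choose donor γδ cells by CD27, and accept them whether or not they carry NK1.1.** The custom of selecting NK1.1⁺ cells comes from C57BL/6J mice, where the marker favors the CD27⁺, IFNγ-biased subset. In FVB/n nodes and lung, it favors the CD27⁻, IL-17-biased subset. Used alone, it would steer the transfer toward the wrong cells. Added after CD27, it costs donor cells with no established gain.

2. **Build the parent gate from live CD45⁺ CD3⁺ TCRδ⁺ singlets.** Many other lymphocytes carry CD27, so it is informative only after γδ cells have been isolated on the plot.

3. **Position the CD27 cutoff using a tube stained with everything except CD27.** This shows how far background fluorescence extends. Save the negative cells as an IL-17-biased comparison.

4. **Leave NKG2D out of the selection.** It is higher on CD27⁻ cells in both strains and therefore cannot replace NK1.1.

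5. **Before the first transfer, display each candidate marker against CD27.** Include C57BL/6J nodes if available. A bright signal shows that an antibody binds, whereas this plot shows which subset it favors.

6. **Reanalyze a sample of the product.** CD3-bright, PD-1-high events should be rare, because they suggest contaminating Vγ6⁺ cells.

7. **Test spare cells from both the kept and the rejected fractions.** Give them three hours in PMA, ionomycin and brefeldin A, and stain intracellularly for IFNγ and IL-17A. CD27 only enriches, and some cells lacking it also express Ifng.

8. **Adopt a narrower gate only when this test shows enough extra purity to repay the loss.** Ly6C is worth trying, since Ifng and Tbx21 transcripts concentrate in CD27⁺ cells expressing Ly6c2. Whether NK1.1⁺ and NK1.1⁻ cells within the FVB/n CD27⁺ gate differ in IFNγ secretion is unknown, so inject both by default.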